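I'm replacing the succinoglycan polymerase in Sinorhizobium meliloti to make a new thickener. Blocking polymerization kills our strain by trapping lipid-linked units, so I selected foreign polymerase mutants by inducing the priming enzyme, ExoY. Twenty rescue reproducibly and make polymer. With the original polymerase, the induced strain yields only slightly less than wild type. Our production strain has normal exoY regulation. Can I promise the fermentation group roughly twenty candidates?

Promising twenty would count variants that may survive only with inducible ExoY. Your small yield difference comes from an efficient polymerase and cannot measure the added strain on a feeble one. Plan for the possibility that most fail.

In the production background, induce a spare copy of the original polymerase while placing each mutant at the normal polymerase locus. Plate dilutions with and without inducer, and compare colony numbers and sizes. Where growth holds up, delete the spare and confirm polymer production. Promise only the candidates that get through those checks.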